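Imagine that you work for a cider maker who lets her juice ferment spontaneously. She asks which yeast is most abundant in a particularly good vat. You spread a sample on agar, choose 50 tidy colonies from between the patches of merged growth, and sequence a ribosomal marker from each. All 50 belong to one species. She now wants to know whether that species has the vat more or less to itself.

The textbook answer puts other species below 1 − 0.05^(1/50), about 6%, with 95% confidence, but that figure describes only the tidy colonies. A species growing mainly in the merged patches could escape you however long you kept picking.

In chicken Campylobacter, unanimous picks can come from a type that accounts for only around a fifth of the sample's reads. The evidence is limited and the cause unproven, so we cannot transfer that number to yeast. We have to check our own vat.

Mix a sample, freeze half and plate the rest. Then wash everything off the plate. Extract DNA from the washings and the frozen half, amplify your marker and sequence deeply, including blanks and a known mixture to reveal contamination and PCR bias. Remove artefacts and compare at equal depth.

The direct reads estimate abundance, while the washings show what can grow. A species plentiful in both but absent from your picks tells you that picking misled you. With picks alone, tell her that you detected one species and cannot yet say which dominates.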